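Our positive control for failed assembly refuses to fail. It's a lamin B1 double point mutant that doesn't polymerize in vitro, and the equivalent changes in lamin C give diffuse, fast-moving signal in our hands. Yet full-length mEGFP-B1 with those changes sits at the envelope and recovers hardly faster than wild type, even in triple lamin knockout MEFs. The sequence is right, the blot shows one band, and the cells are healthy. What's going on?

Most likely your mutant does fail to polymerize, but its farnesyl anchor holds it at the envelope. Lamin B1 stays farnesylated, whereas lamin C has no CaaX motif. Membrane attachment plus binding to envelope proteins can give a convincing rim and slow recovery without filaments, even with no other lamins present.

I would work through it in this order:

1. Remove the anchor. Change the CaaX cysteine to serine in both wild type and mutant. Unanchored wild type will be more nucleoplasmic itself, so compare within that pair. A diffuse, faster mutant confirms masking and gives you your control. Overnight farnesyltransferase inhibitor, added at transfection, is a quicker but less complete preview.

2. Check whether the FRAP can see a difference. Wild-type B1 exchanges over hours, so a short recording can make both look immobile. Bleach a small stretch of rim and follow it for 30 to 60 minutes. Also try extracting with 0.5% Triton and 300 to 500 mM salt, which should preferentially release unassembled protein.

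3. If the unanchored mutant still matches its control, consider real assembly in cells, since crowding and partners can rescue a defect seen in vitro. A head deletion in the unanchored background would be a harsher control.

Meanwhile, use your lamin C mutant to show that the assay detects unassembled protein.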